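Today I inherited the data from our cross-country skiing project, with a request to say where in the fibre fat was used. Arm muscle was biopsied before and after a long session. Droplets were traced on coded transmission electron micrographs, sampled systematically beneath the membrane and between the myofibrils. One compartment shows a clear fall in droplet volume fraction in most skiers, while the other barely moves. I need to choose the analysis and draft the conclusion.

A loss confined to one region would worry me if it came from Oil Red O, which skews signal towards the fibre edge and can hide central depletion. I would then want confirmation with BODIPY 493/503 or electron microscopy. These droplets were already traced on electron micrographs, so that dye bias cannot be involved and I have nothing to restain. I will average volume fraction by compartment for each biopsy and test the compartment-by-time interaction, pairing samples within skiers. If it holds, I will report preferential depletion of that compartment.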